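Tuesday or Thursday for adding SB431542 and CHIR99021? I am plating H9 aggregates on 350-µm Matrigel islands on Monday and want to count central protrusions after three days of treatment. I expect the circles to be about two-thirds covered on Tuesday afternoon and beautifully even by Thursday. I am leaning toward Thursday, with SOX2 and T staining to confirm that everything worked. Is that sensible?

Choose Tuesday. Islands that are full when induction starts mostly become domes, whereas inducing with bare matrix left should give protrusions, bells and rings together, in over nine colonies out of ten. Half coverage or more is workable, so two-thirds is fine.

Your stain would probably miss the problem, since domes usually have a SOX2 center and T edge too. Judge shape separately in confocal side views, where a protrusion rises locally from a flat base and a dome spans the colony. Feed on Tuesday morning and induce that afternoon.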